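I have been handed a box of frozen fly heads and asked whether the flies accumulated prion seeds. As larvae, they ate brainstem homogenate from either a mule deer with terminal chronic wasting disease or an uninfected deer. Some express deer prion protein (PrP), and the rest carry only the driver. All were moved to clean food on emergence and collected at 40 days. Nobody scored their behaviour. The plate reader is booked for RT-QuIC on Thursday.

What seeding in a fly head can tell me depends on what the larva ate. Infected brain gives PrP flies both detectable seeds and a neurological decline. Infected blood can hasten climbing loss and death while the heads stay negative. Had these larvae eaten blood or plasma, I would need live cohorts, with climbing slopes compared against matched uninfected blood in both genotypes.

These ate brainstem, and the question is about seeds, so RT-QuIC fits and the missing behavioural records are no obstacle. I will keep Thursday's booking.

I will homogenize equal numbers of heads per group, prepare matching dilutions and run replicate wells beside a known positive seed and unseeded reactions. The fluorescence threshold and cutoff time get fixed before I see any curves. Flies fed uninfected brain will reveal background conversion, and exposed driver-only flies will reveal leftover inoculum. If both stay negative while exposed PrP flies seed, I will report PrP-dependent seed accumulation. If only the positive control reacts, I will write that seeding was not detected at this dose.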